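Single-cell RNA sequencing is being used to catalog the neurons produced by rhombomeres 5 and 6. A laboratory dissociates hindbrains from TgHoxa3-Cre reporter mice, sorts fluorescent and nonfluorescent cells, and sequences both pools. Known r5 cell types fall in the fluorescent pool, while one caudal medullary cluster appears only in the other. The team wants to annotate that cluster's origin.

The sort depends on TgHoxa3-Cre, whose activity covers r5 and rostral r6 but stops short of caudal r6.

Question 1. Can the cluster be annotated as arising outside r5/r6?

No. Caudal r6 descendants also enter the nonfluorescent pool. Neither deeper sequencing nor good recovery of r5 cells tests that missing territory.

Question 2. Which experiment would resolve its origin?

Repeat the sort using the same reporter with MafB-Cre, which spans all of r6, and separately with Egr2-Cre. For each animal, calculate the fluorescent share of the cluster, correcting for how heavily each pool was sampled. Fluorescence with every driver indicates r5, with all except Egr2-Cre indicates rostral r6, and with MafB-Cre only suggests caudal r6. A MafB-Cre negative supports another source once coverage is confirmed.

Question 3. What must be checked in intact tissue?

These boundaries have had little independent confirmation, so section matched E11.5 embryos and measure each caudal limit against the Egr2-Cre r5 stripe. Also examine older tissue for late Cre expression, because some differentiated neurons express MafB.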